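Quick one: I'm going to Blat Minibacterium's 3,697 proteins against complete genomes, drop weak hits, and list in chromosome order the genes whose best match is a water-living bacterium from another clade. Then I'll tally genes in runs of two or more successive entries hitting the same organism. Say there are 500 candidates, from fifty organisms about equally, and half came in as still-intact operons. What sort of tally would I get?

Let's split our 500 candidates into 250 that arrived in operons and 250 that arrived singly. If each intact operon keeps a common best match, its genes sit together in the list and all count, giving us 250.

Now suppose the tally misleads us even though every hit passes the cutoff. That filter can't see neighbours sharing an organism by luck, and our list closes up the gaps, so successive entries may be far apart on the chromosome. With fifty equally represented organisms, a singleton matches a given neighbour one time in fifty. It has two neighbours, so it joins a run about 4% of the time, adding roughly 10 genes. Even with no operons, we'd get only about 20. For chance alone to put half the list in runs, we'd need just three or four effective sources.

We could also undercount if an operon's best hits were divided among closely related genomes, breaking up a real block. That would trim the total, especially for two-gene operons, but it would have to be widespread to erase the signal, and nothing here suggests the fifty are mostly near-identical relatives. Runs alternating between sister species would reveal it.

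So we should get roughly 260 genes, just over half the candidates, or somewhat fewer if some operons split their hits. That is far above the chance background of about 20, and the tally would be a fair reflection of the block transfers you've supposed.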